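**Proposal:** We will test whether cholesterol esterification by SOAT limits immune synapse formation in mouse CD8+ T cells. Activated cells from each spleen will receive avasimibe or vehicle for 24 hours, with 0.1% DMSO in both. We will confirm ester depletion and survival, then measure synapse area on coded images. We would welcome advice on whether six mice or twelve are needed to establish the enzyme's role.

**Review:** Solvent effects on membranes are the usual objection, but your groups receive equal DMSO. My concern is that one chemical carries the whole claim about one protein. Any additional action of that chemical recurs in every replicate, so a larger sample makes the estimate more precise without revealing its cause.

There is a specific candidate here. On limited evidence from activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase (GCS). Plasma membrane ceramide rises, and hexosylceramide falls roughly as far as with the GCS inhibitor D-PDMP. In mouse CD8+ cells this is only a suspicion, but if it holds, twelve mice could lend great confidence to a sphingolipid effect mislabelled as SOAT's.

Before fixing the number, run a pilot that splits each spleen among vehicle, avasimibe, the GCS-sparing SOAT inhibitor pactimibe, and the selective GCS inhibitor eliglustat. Match the two SOAT inhibitors for ester depletion at non-toxic doses. Measure plasma membrane hexosylceramide and ceramide, and divide each treated ratio of the two by that mouse's vehicle ratio. Values consistently below one suggest reduced GCS activity. D-PDMP can benchmark this shift, but has too many other effects to identify the cause of a synapse change.

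Size the main experiment from the pilot's variation, keeping all four arms. Claim a role for SOAT alone only if pactimibe reproduces the change without altering sphingolipids, and eliglustat does not reproduce it.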